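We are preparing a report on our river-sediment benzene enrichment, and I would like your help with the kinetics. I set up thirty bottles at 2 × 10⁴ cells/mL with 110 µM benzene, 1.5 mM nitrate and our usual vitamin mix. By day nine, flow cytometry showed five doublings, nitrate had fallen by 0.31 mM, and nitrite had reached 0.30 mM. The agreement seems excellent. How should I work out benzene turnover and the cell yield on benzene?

Neither quantity can be calculated yet. Rapid growth with one-for-one conversion of nitrate to nitrite is what a heavily diluted enrichment can show before benzene degradation begins. Companion organisms apparently get started on the vitamins. The theoretical conversion would give you 20 µM benzene, or 30 µM allowing for biomass, when the true amount may be zero.

First, word the report to say that the community grows and reduces nitrate, with probably little or no benzene used so far.

Second, and most importantly, begin a gas chromatography series across many of your bottles. Run uninoculated controls to reveal leakage, and inoculated controls lacking either benzene or vitamins. Allow several weeks, and expect some replicates to lag far behind.

Third, pair every benzene reading with both anions. Plot nitrite production versus nitrate consumption, then benzene versus nitrite. Look for the first curve to flatten below a slope of one, and confirm that benzene starts falling at that point. Take turnover from the measured fall, because applying the theoretical yield to this slower nitrite rise can understate it severalfold.

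Fourth, pool bottles by how much benzene they have lost, regardless of incubation time.

Fifth, correct 16S fractions for gene copy number and multiply by your cytometry counts. Look for populations that increase as benzene disappears, Peptococcaceae being plausible candidates. A yield based on total cells would include growth on other substrates.

Sixth, calculate electrons accepted as 2 × nitrite formed + 5 × (nitrate consumed − nitrite formed), which assumes denitrification. After subtracting benzene-free controls, compare this with the 30 electrons available per benzene, some of which enter biomass. Matching nitrite in those controls would indicate other donors.

Vitamins have not been proved to drive the early phase, and its size may differ in your medium. Your controls will help settle both questions.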